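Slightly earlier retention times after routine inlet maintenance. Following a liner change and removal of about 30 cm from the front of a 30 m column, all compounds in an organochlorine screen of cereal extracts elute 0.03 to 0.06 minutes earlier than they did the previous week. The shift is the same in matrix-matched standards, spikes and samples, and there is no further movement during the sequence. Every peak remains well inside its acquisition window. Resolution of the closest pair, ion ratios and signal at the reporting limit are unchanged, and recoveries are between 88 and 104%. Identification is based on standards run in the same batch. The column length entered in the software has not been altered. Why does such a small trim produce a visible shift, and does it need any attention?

This shift is normal and needs no corrective action. Your identification and QC are sound, so the results can be reported.

Removing 30 cm shortens the column by 1%, which has two effects. The compounds have less distance to travel, and the carrier gas moves about 1% faster because the instrument still applies the pressure calculated for 30 m. Together these reduce the hold-up time by about 2%. In a temperature-programmed run, elution depends largely on the oven reaching the right temperature, so the net change is only a few seconds. Your 0.03 to 0.06 minutes is about two to four seconds, easily visible because GC retention is so repeatable.

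Record the trim in the maintenance log and carry on. Trims do accumulate, so at a convenient point between batches, update the column length from your running total or a measured hold-up time, or relock the method if you use retention time locking. Either adjustment will move the peaks slightly, so follow it with a standard and check those nearest the edges of their acquisition windows.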